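A geneticist who sees one X chromosome supplying most of the RNA would naturally assume that most cells use that copy. Some samples, though, show imbalance on ordinary chromosomes as well, perhaps because they contain mixed material. Analysts therefore check two other chromosomes and set aside samples that fail.

A brain imager may similarly take a high dopamine transporter score for healthy binding. But fitting a small head to a template leaves the measured structure oversized, so a fixed quota of bright voxels captures just its hottest centre. In each case, an unrelated characteristic pushes the result upwards.

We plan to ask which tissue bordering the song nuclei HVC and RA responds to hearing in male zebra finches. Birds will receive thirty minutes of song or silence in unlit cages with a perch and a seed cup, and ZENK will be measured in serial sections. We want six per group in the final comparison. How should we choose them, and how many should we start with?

Whenever treated subjects can differ in a second quantity that feeds the measurement, its contribution is liable to be read as the property under study.

| Case | Score | Read as | Also raised by |
|---|---|---|---|
| RNA | X imbalance | Skewed cell use | Sample-wide imbalance |
| Scan | Brightest voxels | Binding | Small head |
| Finch | ZENK | Hearing | Movement |

Expect an unscreened map to be too large. Song can provoke hopping in half or more of the birds even in total darkness, and hopping induces ZENK lateral to HVC and RA, close to their true auditory borders.

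There is no ready-made correction, so screen each subject, as the geneticist does. Budget for twelve or more listeners, and refine that rough figure with an infrared pilot, dividing six by the fraction that remain awake, silent and still. Count hops, steps and wing movements blind during the session and the previous hour. Choose a limit from resting controls before inspecting sections, and apply it to both groups. Study movers separately, and credit hearing only where still listeners exceed still controls.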